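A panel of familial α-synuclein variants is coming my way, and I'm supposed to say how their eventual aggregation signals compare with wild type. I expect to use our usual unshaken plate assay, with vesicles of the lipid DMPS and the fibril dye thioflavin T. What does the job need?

Above all, I must keep reading for 400 h. On unshaken DMPS vesicles, the variants E46K and G51D trail wild type at 100 h but outshine it roughly 50-fold or more by 400 h, and H50Q surges sooner. An early stop would scramble my order. I'll include G51D as a late-rising control, leave ample detector headroom and troubleshoot if nothing climbs late. Extra brightness might partly come from altered dye binding, so any yield claim needs a soluble-protein measurement. I'll check the late risers for fibrils and then rank at 400 h.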